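When you load peptide onto tetramers of empty mouse H-2Dd held by the chaperone TAPBPR, one hour is not enough, even with a high-affinity peptide. TAPBPR stays on the tetramers despite exhaustive washing, and half-maximal staining takes about 2.5 times as much tetramer as after overnight loading. A short incubation and a thorough wash therefore leave a weaker reagent that still carries chaperone. This rests on a single peptide.

Why TAPBPR stays is not settled. Peptide may enter the chaperoned groove slowly, or TAPBPR may be slow to leave, since it also binds loaded H-2Dd. Either way, load overnight, which lets you wash it off.

1. Attach any barcodes, then incubate overnight with peptide. A tenfold molar excess at 4 °C works.
2. Block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. Wash each specificity separately. Using 1,000 volumes of PBS on a 100 kDa spin filter works.
4. Run the retained material on SDS-PAGE beside a no-peptide control, and confirm that the TAPBPR band is gone. This shows bulk chaperone removal, and loading only indirectly. If the band persists, don't pool. Check the washing and that the peptide binds.
5. Titrate on cognate T cells beside refolded and irrelevant-peptide tetramers. Even after overnight loading, expect H-2Dd tetramers to need nearly three times the concentration of refolded ones for half-maximal staining, although both stain the same population at 1 µg/mL.

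Pooled libraries need more care. On human HLA-A*02:01 tetramers, leftover TAPBPR swaps bound peptide for free peptide, and washing it out stops detectable exchange. Don't count on a clean gel to guarantee this for H-2Dd, because TAPBPR acts catalytically and binds the loaded molecule. Before pooling, offer a sample of washed tetramers a different high-affinity peptide, and confirm that they don't stain T cells specific for it. If H-2Dd keeps exchanging, try its M228T mutant, which binds TAPBPR when empty but not when loaded. Its benefit in tetramers isn't established.

Not every complex needs overnight loading. HLA-A*02:01 monomers release TAPBPR within an hour at room temperature when given a high-affinity peptide. The time needed is not established for human tetramers, other mouse alleles or other H-2Dd peptides, so run the gel for these too.

To try a shorter incubation, split one batch between that time and overnight, and wash both alike. Adopt it only if the band disappears and the staining titration matches. Otherwise, load overnight, and pool only when you detect neither TAPBPR nor exchange.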